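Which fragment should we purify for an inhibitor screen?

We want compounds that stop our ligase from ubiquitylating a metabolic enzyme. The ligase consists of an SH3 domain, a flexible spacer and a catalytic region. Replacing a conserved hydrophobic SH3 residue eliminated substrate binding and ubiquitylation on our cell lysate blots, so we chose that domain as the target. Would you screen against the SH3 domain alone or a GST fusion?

Before purifying either, check that the ligase needs this domain. A damaged SH3 left in place can disable an enzyme that would work without it, sending your screen after the wrong target.

Remove only the SH3 fold and retain the entire spacer, since losing that could also abolish binding. Repeat both blots at matched expression alongside wild type, inactive ligase and empty vector. If the activities persist, SH3 is dispensable in this assay and you should reconsider the target. If they vanish, check folding and another boundary before committing.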